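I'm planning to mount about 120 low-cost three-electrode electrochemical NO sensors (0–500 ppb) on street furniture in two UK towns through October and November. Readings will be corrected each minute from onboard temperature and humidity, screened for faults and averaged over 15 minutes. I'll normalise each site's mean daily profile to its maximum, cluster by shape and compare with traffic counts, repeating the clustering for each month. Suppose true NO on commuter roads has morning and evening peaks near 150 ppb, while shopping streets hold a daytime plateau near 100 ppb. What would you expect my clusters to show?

My first expectation is two main clusters, one with morning and evening peaks for the commuter roads and one with a broad daytime plateau for the shopping streets. Normalising removes the difference between 150 and 100 ppb, so the sites will be sorted by when their NO is high.

What gives me pause is that these cells respond to temperature and humidity, and the correction won't be perfect. Weather has a daily cycle too, so the leftover error wouldn't all average away. Could it manufacture a daytime plateau, or fill in the dip between two rush hours?

To do that, it would need to be a sizeable fraction of the signal, something like 50 ppb at a consistent time of day. The baseline of an NO cell shifts most in the heat, whereas a UK October and November will mostly be around 5 to 15 °C, with modest daily swings and weak sun. After correction, I'd roughly expect errors of several ppb to perhaps 20 ppb. That would matter at a clean background site, but against 100 to 150 ppb it only bends the curve slightly. Brief responses to humidity changes will be diluted by averaging over weeks, and a steady sensitivity error in any one sensor cancels when you divide by its maximum. Both kinds of street also share much the same weather, which gives it little scope to create two distinct groups.

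So I'd expect the clusters to recover the real patterns. Commuter sites should show two peaks lining up with the rush hours in the traffic counts, and shopping streets should show a plateau through trading hours, with any mixed-use streets falling between them. Most sites should stay in the same cluster in both months, and you can reasonably read the grouping as a real difference in daily NO pattern.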